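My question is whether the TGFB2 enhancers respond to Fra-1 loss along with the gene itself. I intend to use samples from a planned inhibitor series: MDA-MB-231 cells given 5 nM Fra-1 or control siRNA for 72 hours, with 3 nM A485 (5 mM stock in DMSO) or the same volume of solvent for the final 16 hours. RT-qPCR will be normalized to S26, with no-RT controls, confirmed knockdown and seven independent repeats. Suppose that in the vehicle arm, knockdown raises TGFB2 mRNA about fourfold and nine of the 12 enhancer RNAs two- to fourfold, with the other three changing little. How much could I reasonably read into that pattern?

You could reasonably conclude that most of these enhancers respond along with the gene. Fra-1 normally restrains, directly or indirectly, both TGFB2 expression and RNA output from nine of its 12 enhancers.

Consistent two- to fourfold increases over seven independent repeats are well beyond ordinary qPCR scatter. Your no-RT controls address genomic DNA, which matters for such scarce transcripts, and the three steady enhancers argue against a shift in S26 lifting everything together.

DMSO can alter transcription, so I considered whether the vehicle could shape this response. However, diluting 5 mM to 3 nM leaves about 0.00006% DMSO, more than a thousandfold below the routine 0.1%. Both siRNA groups also receive it, so you can read this arm as a straightforward knockdown comparison.

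Report the fold change and confidence interval for each enhancer, and describe the result as coordinated upregulation of TGFB2 and most of its enhancer RNAs after Fra-1 depletion. Whether those enhancers drive the rise in mRNA is a separate question that would require perturbing them.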